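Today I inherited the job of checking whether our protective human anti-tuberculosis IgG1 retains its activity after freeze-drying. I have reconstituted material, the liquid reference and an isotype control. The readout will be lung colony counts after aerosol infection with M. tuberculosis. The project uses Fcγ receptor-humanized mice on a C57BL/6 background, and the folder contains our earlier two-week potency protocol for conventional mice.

First I will move the harvest to about day 21. Untreated humanized mice can trail wild-type lung burdens at two weeks and reach them by four. Against such low controls, damaged and intact antibody could look equally effective.

To cover the longer interval, I will give each preparation at 50 μg intraperitoneally on day −1 and again on day 10. Anti-human responses should not appear until weeks four to five.

Support for this schedule is still narrow, so I will confirm that our control counts leave room for the reference's full effect.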